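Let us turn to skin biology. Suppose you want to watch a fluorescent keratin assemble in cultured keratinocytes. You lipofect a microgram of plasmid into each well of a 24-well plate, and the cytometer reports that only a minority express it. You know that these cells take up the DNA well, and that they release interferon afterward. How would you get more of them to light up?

Most people would add DNA, yet uptake is already good, and the interferon suggests defenses that may suppress expression. Tenfold less plasmid might give you more positive cells. So step down through 1, 0.5, 0.25, 0.1 and 0.05 micrograms in triplicate. Leave the lipid volume alone, and skip carrier, because cells can sense that DNA too. Over two days, follow the positive fraction, brightness and survival, and choose the smallest dose on the plateau. We are extrapolating from a prostate line, with an unproven mechanism, so let your own curve decide.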